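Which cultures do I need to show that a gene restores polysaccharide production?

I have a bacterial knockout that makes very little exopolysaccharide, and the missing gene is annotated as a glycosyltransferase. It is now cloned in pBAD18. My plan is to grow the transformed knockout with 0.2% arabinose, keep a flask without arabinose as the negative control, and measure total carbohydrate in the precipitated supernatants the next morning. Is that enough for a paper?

What stands out is that your negative control carries the gene on a multicopy plasmid. The promoter leaks, and a little enzyme may restore production completely. Full induction can meanwhile push production down to the knockout's level. Your plan could therefore make the correct gene look wrong. Treat the uninduced flask as a main test, and use empty vector as the negative control.

1. Build four strains: knockout and wild type, each with either empty vector or your construct. The wild type with the construct shows whether extra enzyme itself causes the defect.
2. Keep arabinose out of the starters. Keep glucose out of the assay medium, since it represses the basal expression you may need.
3. Grow every strain with no arabinose and with 0.2%. If possible, include 0.0002%, 0.002% and 0.02%. These are only starting points, and low doses can induce cells unevenly.
4. Take growth curves and collect cultures at a similar phase, then divide polysaccharide by cell density. Induced cells can lag by hours, which normalization alone cannot repair.
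5. For each dose, including zero, work out percent rescue as 100 × (C − M)/(W − M). C is the knockout with the gene, M is the knockout with empty vector, and W is the wild type with empty vector, all at that dose.
6. Look at the uninduced result first. If rescue repeats there, the gene complements, whatever happens on induction. Adopt the lowest dose giving nearly wild-type production and normal growth.
7. Compare the two wild-type strains. Wherever the construct reduces production or slows growth, failed rescue tells you nothing. If they match and rescue is partial, raise the dose. If nothing works, try one copy under the native promoter before giving up.
8. Check another phenotype if you can, such as lipopolysaccharide banding, allowing that it may need a different dose.

The evidence for this behavior is thin and its mechanism is unknown. A normally abundant enzyme or a tighter vector may well require induction, so always run both conditions.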